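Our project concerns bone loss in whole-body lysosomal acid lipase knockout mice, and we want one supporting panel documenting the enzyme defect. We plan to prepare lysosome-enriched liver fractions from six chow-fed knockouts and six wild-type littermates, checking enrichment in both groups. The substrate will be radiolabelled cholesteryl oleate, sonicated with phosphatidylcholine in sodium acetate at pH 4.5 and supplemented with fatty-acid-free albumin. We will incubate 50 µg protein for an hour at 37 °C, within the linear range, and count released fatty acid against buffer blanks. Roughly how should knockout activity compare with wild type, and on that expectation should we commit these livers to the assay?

I am measuring cholesteryl ester hydrolysis at pH 4.5, where lysosomal acid lipase accounts for essentially all the activity in liver. A whole-body knockout leaves no cell type to supply it, so I expect counts close to the buffer blank, probably a few percent of wild type or less.

Could another enzyme fill the gap? Liver has carboxylesterases and other neutral lipases, but they work poorly at this pH, and lysosomal enrichment should reduce their contribution further. They might leave a small background, but hardly enough to obscure the defect.

Knockout livers store a great deal of cholesteryl ester and triglyceride even on chow, so I have to consider what that does to the preparation. Lipid-laden lysosomes are more buoyant and may fractionate differently. Enrichment is being checked in both groups, though, so I would notice if the knockout fractions had lost their lysosomes.

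Stored ester could also mix with the labelled substrate and lower its specific activity, making knockout activity read too low. That would matter if I were measuring the residual function of a partially active mutant or the extent of a rescue. Here the gene is disrupted and there should be almost no activity to underestimate. The storage is itself a consequence of the deficiency, so dilution would not lead me to a false conclusion in a panel meant simply to document it.

The wild-type signal should be sound, since phosphatidylcholine disperses the substrate, albumin accepts the released fatty acid, and the incubation is within the linear range. Six animals per group is ample for a difference this large.

I expect a near-complete loss of activity and see little risk of a misleading panel, so I would commit the livers to the assay as planned.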